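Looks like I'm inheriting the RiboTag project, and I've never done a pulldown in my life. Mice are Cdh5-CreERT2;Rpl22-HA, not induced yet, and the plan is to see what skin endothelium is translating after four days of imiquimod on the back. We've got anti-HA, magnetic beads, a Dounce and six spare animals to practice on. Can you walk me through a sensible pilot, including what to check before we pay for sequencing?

I'd use two induced mice with imiquimod, two with vehicle, one induced for a first practice, and one Cre-negative (or uninduced) for background. Subject to your animal protocol, give tamoxifen at 75 mg/kg for five days, wait two weeks, then apply 62.5 mg of 5% cream daily. Snap-freeze the skin, fixing a piece to confirm that HA overlaps CD31. Stain neurofilament too, and look for HA-positive, CD31-negative sheaths around nerve bundles. These are perineurial cells, which also express Cdh5 and may be tagged under your regimen.

Skin resists a Dounce, so pulverize about 100 mg under liquid nitrogen first. Homogenize in 1 mL of cold, RNase-free buffer containing 50 mM Tris pH 7.4, 100 mM KCl, 12 mM magnesium chloride, 1% NP-40, 1 mM DTT, 100 µg/mL cycloheximide, 1 mg/mL heparin, and RNase and protease inhibitors. Spin at 10,000 g for ten minutes and save 5% as input.

Rotate with about 5 µg anti-HA for four hours at 4°C, then overnight with 50 µL protein G beads. Wash three times in buffer with 300 mM KCl, elute in RNA lysis buffer, and purify on a low-input column with DNase.

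Before sequencing, look for RIN above 7, at least a few nanograms, and much less from the background mouse. By qPCR against input, aim for fivefold or better Cdh5 and Pecam1 enrichment, with Krt14 and Ptprc depleted. Input Il17a should rise with treatment. If yield is low, use more skin, and if background is high, preclear with beads. If the sheaths are tagged, their RNA will come down too, so describe the data as from Cdh5-expressing cells and localize key hits on sections before calling them endothelial.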